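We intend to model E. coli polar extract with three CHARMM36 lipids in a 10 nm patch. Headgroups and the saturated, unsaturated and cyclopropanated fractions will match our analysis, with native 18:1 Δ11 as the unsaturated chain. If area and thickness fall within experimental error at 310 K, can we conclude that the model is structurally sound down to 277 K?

Best answer: You are matching category totals while collapsing each category to one member. Differences within a category can hinder close packing, and their loss may go unnoticed until cooling favours order.

In your case, one unsaturated chain replaces several that probably help maintain fluidity. The model could pass at 310 K and still partly order at 277 K, so no, you can't conclude that. Experimental thickness, uncertain by around 0.3 nm, would also miss an error of 0.05 nm.

Even at the right saturation, a bilayer built from the main native chains can be over-ordered. Keep your saturated fraction near the extract's 37%, using a lipid with two kinked tails, such as di-cy17:0 PG, as needed. Then substitute non-native 18:1 Δ9 for Δ11, since its more central double bond can make up for the missing variety. Labs disagree on how well this holds, so compare both versions with a full-composition simulation at several temperatures. Use microsecond replicates at 277 K, and look for departures from linearity in area, thickness and trans fraction.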